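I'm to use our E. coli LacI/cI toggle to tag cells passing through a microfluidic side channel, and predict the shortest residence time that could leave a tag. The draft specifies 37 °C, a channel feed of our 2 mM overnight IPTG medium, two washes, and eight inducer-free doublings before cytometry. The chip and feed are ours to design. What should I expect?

Carryover posing as memory is the obvious worry, but the washes and long outgrowth should deal with that.

What bothers me is letting one ready-made setting define what's possible. Responses with higher thresholds just drop out of view. In auditory brain slices, a current kept low to avoid easily triggered bursts leaves many directly connected neurons silent, and they go uncounted.

Fast-moving cells would be my uncounted ones. At 2 mM I expect a requirement of three or four hours, which could push us into building a needlessly slow channel.

That minimum belongs to the concentration, though. At 10 mM, about 30 minutes can suffice for a good fraction of cells, probably because the repressor is disabled earlier. On a chip that's only a suspicion, so I'll test feeds of 2, 5, 10 and 20 mM at residence times of 15, 30, 60 and 240 minutes. I'll check growth, then quote the shortest useful time together with its dose.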